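Would you expect fluorescent proteins to work after a dip in near-boiling water? In nematodes, those anchored to membranes generally do, while the gut's obscuring glow largely disappears for reasons unknown. Dismiss the treatment and you miss a clearer picture.

Spiders shelved for years in 95% ethanol get dismissed too, yet their RNA can yield thousands of gene sequences. Drying probably slows breakdown, and overlapping pieces are enough. Neither measurement needs a pristine specimen.

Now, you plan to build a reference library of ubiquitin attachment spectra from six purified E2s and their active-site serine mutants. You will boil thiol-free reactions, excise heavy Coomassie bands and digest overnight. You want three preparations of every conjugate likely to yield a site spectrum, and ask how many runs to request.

Your count rests on a guess about what processing destroys, and such guesses run pessimistic when leftovers suffice. Your boiling recalls the worms' hot bath, and your surviving peptides the spiders' RNA pieces, though no protective mechanism is implied. Budgeting only for the sturdier serine conjugates would halve your library.

Request 36 runs, plus no-ATP controls. With abundant material, diglycine on cysteine as well as serine can survive your workflow and be identified routinely. Pilot one pair first, without iodoacetamide, searching both residues for 114.0429 Da. Heat and long alkaline incubations can still cost you signal, so use room-temperature SDS for any scarce conjugate, and consider testing a short pH 5 digest for missing sites.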